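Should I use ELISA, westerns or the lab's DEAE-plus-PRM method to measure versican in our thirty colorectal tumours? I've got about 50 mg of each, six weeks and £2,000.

I'd use the lab's DEAE-plus-PRM method, provided it already detects versican in tissue and you can book instrument time within a month. Your 50 mg should be ample, and PRM can measure different regions of a protein that is often cleaved in tumours.

- In weeks one and two, pilot three tumours. Powder each frozen, extract about 20 mg and keep the remainder. Compare the DEAE eluate with unfractionated extract, and check the flow-through and lower-salt fractions too. Cleaved G1 fragments lacking glycosaminoglycan chains come off early, so G1 may be weaker after enrichment, depending on how much is cleaved. If much is lost, skip DEAE and run PRM on the extract, provided the signal is adequate.
- In weeks three and four, run all thirty in randomised batches, each with a pooled control. Use two peptides each from G1 and G3 if available, report the domains separately, and normalise to tissue weight.
- Keep the last fortnight for repeats and analysis.

Allow about 50 injections, which at £20 to £30 each would leave at least £500 for reagents. Confirm your facility's rate and heavy peptide stocks now, since custom synthesis could take most of your six weeks.

ELISA is the fallback if instrument access fails. Two plates cover a pilot and duplicates, but check the epitope, dilution linearity and spike recovery. Westerns are only semi-quantitative, though an anti-DPEAAE blot after chondroitinase ABC is the better choice if your question is ADAMTS cleavage.

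Whichever you use, get an adjacent H&E section scored before powdering. Versican is largely stromal, so differences may simply reflect stromal content.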